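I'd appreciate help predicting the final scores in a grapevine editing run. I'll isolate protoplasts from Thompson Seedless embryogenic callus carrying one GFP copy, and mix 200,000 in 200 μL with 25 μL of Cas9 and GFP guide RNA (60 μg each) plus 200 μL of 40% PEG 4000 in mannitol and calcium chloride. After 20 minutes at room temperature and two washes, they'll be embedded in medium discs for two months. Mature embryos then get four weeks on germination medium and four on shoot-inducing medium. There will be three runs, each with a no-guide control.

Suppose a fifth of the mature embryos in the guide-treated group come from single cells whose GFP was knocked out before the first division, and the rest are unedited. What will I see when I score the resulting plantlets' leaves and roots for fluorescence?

The key detail is that the only GFP copy was lost before the first division. Every cell of that embryo inherits the knockout, including both the shoot and root meristems, so leaves and roots will agree.

Could the transfection leave embryos too damaged to become plants? PEG at roughly 19% final concentration for 20 minutes is an ordinary exposure, and its toll falls mainly in the first days. The PEG is washed out, Cas9 decays within days, and your fifth is counted among embryos that have already grown for two months. To shift that fraction, damage would have to affect edited embryos preferentially, yet their unedited neighbours had the same treatment and GFP is unnecessary for development. Some embryos will fail to convert, as usual in grapevine, but at similar rates in both classes.

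Expect about 20% of guide-treated plantlets, with sampling scatter between runs, to lack green fluorescence in both leaves and roots. The other 80% and essentially all no-guide controls should fluoresce in both. Knockout leaves will still show red chlorophyll autofluorescence if your filter passes it.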